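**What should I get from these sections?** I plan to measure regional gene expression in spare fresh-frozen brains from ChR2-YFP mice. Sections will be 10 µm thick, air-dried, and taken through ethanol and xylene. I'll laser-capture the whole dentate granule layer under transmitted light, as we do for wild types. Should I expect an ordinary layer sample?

**Best answer:** You are leaving a label unused after rough processing. People often do that believing it has been erased, although firmly attached labels tend to persist, and so they throw information away. Your YFP is fused to a multipass membrane protein and will indeed still glow, where a soluble reporter would disappear. With sparse labelling, it would even let you pick neurons by their dendrites.

But that matters only if fluorescence could change what you cut. You want the entire layer, labelled or not, and its packed cell bodies are plain under transmitted light. Expect an ordinary layer sample. Trace the boundary, capture and lyse as you always do.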